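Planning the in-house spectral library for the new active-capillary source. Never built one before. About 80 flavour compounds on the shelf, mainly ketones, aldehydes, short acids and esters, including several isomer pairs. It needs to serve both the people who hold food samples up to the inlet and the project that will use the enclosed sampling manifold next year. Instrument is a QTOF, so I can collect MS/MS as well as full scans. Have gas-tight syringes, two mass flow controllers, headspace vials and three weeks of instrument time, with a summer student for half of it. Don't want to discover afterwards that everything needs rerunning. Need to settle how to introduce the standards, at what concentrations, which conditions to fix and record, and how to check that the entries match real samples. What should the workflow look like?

Build the library around one vapour dilution line, and record every compound in both humid air and the gas the manifold will use. Water and oxygen change the balance of protonated molecules, adducts and fragments, so room air entries may not transfer to dry cylinder gas. Without water, a stronger proton donor, probably N₂H⁺, can fragment small ketones almost completely and short acids partly, so full scans resemble MS/MS spectra. If the manifold is undecided, cover dry and humid nitrogen, and ask for it to include humidification.

Use one flow controller for dry gas and the other for a water bubbler, starting with about three quarters of the flow humidified. Allow at least ten minutes after switching, until the background is steady. Supply more than the inlet draws and vent the excess through an open tee. Infuse diluted headspace from a gas-tight syringe, ideally with a syringe pump, into a short line at about 80 °C. Aim for roughly 10 ppb, 100 ppb and 1 ppm, since dimers grow with concentration, and treat levels estimated from vapour pressure as nominal. Sticky acids are easier to deliver by evaporating aqueous solutions in a heated tee, but use their headspace for dry entries.

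Spend the first three days on eight representative compounds, including an isomer pair, and test those entries against real foods before committing. Run all four classes humid and dry, as aldehydes and esters may behave differently from ketones. Then freeze and record the plasma voltage and frequency, temperatures, flows, humidity and ion optics, checking transmission down to m/z 40. Collect both polarities, as acids favour negative mode, and MS/MS of the main ions at 10, 20 and 40 eV, adding 5 eV for fragile esters.

Give the next eight days to acquisition with the student, about ten compounds daily. Run blanks between compounds and a ketone, ester and acid check mixture morning and evening. Keep the raw files, and store each condition as a separate entry with its InChIKey and lot number.

Reserve the last four days for repeats and validation. Test blind mixtures and spiked and unspiked foods, both held at the inlet and in a purged jar standing in for the manifold, confirming a few by GC-MS. Dry fragments can help distinguish ketone isomers, at lower sensitivity. Where isomers differ by no more than your day-to-day scatter, report them as a group.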